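Anyone blotting HIV envelope protein would assume that antibodies which stain the free gp41 subunit also stain the precursor containing it. I read that even a pool of them can fail to, and nobody knows why. The probable precursor gets mistaken for a form of the other subunit, so cleavage is overstated.

My takeaway is that a strong signal from a target in one state doesn't guarantee any signal from it in another.

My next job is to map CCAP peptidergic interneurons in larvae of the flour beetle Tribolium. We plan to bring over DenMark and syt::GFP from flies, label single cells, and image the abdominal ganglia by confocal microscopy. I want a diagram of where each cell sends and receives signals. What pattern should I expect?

I would also be asking one detector to find two things. Peptide release sites could be my free subunit, and clear-vesicle synapses my invisible precursor, though the resemblance is only logical. I might see beautifully separated colours and misname a mixed arbor as input.

In fly CCAP cells, syt::GFP probably tracks mostly dense-core vesicles, and DenMark-rich arbors with little of it still transmit. For beetles that is only a suspicion, but bright puncta elsewhere won't dispel it. I'll request an nsyb::GFP line and compare it with peptide staining. Wherever it overlaps DenMark without peptide, I'll seek clear-vesicle synapses by serial-section immunogold electron microscopy. Until then, output from syt::GFP-poor arbors goes down as unresolved.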